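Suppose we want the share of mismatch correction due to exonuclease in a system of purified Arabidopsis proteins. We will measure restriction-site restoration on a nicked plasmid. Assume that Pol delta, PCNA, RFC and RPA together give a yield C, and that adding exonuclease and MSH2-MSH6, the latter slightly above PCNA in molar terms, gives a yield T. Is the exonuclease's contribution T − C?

Let M be the yield with MSH2-MSH6 but no exonuclease. Adding exonuclease gains T − M, so T − C falls short by C − M. In budding yeast reconstitutions, that gap is nearly all of C: Msh2-Msh6 suppresses strand displacement, possibly by monopolizing PCNA. Plant proteins may differ, so measure C, M, and M with PCNA clearly exceeding MSH2-MSH6, checking for flap-slowed fragments as well as yield. If product is made, lost and regained, take T − M as the first estimate.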